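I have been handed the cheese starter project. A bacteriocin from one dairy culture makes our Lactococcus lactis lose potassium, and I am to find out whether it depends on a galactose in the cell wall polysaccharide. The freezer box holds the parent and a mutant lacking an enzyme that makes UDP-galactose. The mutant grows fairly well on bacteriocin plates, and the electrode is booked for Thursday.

What does this mutant really lack? Only a source of precursor. The transferase remains, so a trickle of UDP-galactose might build enough receptor for almost full efflux. I don't know that it does here, but a response would not prove galactose dispensable.

I need the matching galactosyltransferase deletion too. Plates can mislead in either direction, so I will run both mutants and the parent at my intended dose and duration, at least three times independently. Only a strain matching its untreated trace becomes my negative control. If the supply mutant alone of the two responds, I will check its wall for galactose.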